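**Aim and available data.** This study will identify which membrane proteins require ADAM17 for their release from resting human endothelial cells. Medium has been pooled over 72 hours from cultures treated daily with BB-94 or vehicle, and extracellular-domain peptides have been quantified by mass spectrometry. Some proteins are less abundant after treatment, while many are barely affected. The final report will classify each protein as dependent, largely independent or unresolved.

A protein shed constitutively over days can be largely insensitive to daily BB-94 and nevertheless require ADAM17, whichever instrument measures it. We will therefore neither filter nor classify proteins by drug response. Because this behavior is documented for just one substrate and cell type, we will record where drug and knockdown results disagree.

Classification will rest on new cultures stably expressing either of two independent ADAM17 shRNAs or a non-targeting sequence. We will use two isolates and at least three biological replicates, with immunoblots bracketing each collection. For every protein and shRNA, we will estimate 1 − (knockdown abundance ÷ control abundance), using medium values adjusted for cell count.

Proteins reduced by both shRNAs, after correction for multiple testing, will be called dependent, without implying direct cleavage. Unchanged proteins will be called largely independent only if depletion is strong and both confidence intervals exclude a prespecified meaningful reduction. All others will remain unresolved.

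A secondary analysis will compare TIMP-1, TIMP-2 and TIMP-3 overexpression with empty vector. Selective suppression by TIMP-3 will count as corroboration, provided caspase-3 activity has not risen.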